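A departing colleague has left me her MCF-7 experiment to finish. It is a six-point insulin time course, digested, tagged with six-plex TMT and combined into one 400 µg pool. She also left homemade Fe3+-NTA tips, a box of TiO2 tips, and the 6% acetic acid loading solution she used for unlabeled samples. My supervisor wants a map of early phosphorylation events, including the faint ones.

Most people would try a little in her solution and carry on if the identifications were mainly phosphopeptides. But that only tells me how clean the captured fraction is. With TMT attached, many phosphopeptides may never stay on the iron at 6%, and the time profiles would look fine because every time point loses the same share. Reaching for TiO2 would not settle it, as that leaks labeled phosphopeptides too.

I will stay with Fe3+-NTA and weaken the loading acid to 0.5%, using 250 µL of glacial acetic acid made up to 50 mL in water. It should be around pH 3, and both tip and desalted sample go into it. The strong wash, 1% TFA in 80% acetonitrile, comes only afterward.

I cannot predict the gain, so two small portions will test her solution against mine by counts, specificity and matched peak areas. Their flow-throughs and washes, dried and desalted, get a second enrichment in mine. Calling the successive eluate areas E and F, I will take E/(E+F) as best-case recovery before committing the remainder.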